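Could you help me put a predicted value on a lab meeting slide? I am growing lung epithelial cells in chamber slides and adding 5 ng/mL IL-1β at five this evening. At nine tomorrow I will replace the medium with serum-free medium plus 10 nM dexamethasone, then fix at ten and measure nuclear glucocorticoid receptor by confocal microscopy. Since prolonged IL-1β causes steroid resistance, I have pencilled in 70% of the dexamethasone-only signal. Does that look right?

Putting 70% on the slide would predict inhibition that your schedule probably won't produce. That figure requires overnight IL-1β to remain present during the steroid hour, and your nine o'clock change removes it. Write roughly 100%, allowing that limited evidence cannot exclude a slight drop.

To test for resistance, pretreat extra chambers and include 5 ng/mL IL-1β in their dexamethasone medium. Expect about 70% there. Also include chambers receiving cytokine only with the steroid, which should stay near 100%. Change every chamber's medium identically and normalize to dexamethasone alone.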